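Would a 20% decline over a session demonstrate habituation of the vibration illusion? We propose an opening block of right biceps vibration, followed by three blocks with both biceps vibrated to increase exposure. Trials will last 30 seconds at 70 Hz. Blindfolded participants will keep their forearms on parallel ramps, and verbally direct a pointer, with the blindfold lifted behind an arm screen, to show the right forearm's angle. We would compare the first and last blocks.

Between your early and late measurements, the input from a neighbouring limb changes along with the elapsed time. Aligned limbs are probably sensed partly in relation to one another, so a disturbance seems smaller once both share it.

Your last block has that shared disturbance and your first doesn't. With parallel forearms, adding the left biceps reduces the right arm's extension illusion by about 2–3°, even though the pointer refers only to the right. That is roughly a fifth, so you could obtain the entire decline with no habituation.

End the session with a right-only block identical to the first, with at least three trials in each, and test habituation between those. Wait for baseline judgements to recover beforehand, as switching off a vibrator doesn't immediately end its effect. If you also want a curve through the middle blocks, keep the left forearm rotated 90° outward at the same elevation all session, which should leave only about 0.5° of its influence.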